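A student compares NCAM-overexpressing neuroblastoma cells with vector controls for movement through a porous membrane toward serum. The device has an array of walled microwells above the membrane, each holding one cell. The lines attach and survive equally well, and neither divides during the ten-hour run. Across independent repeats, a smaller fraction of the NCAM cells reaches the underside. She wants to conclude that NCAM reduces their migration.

Accept her conclusion and compare the crossing fractions as usual.

**1. When can an adhesion molecule make such counts misleading?**

In long, crowded assays, stickier cells can hold each other above the membrane, even reversing the apparent effect. That calls for sparse seeding and early fixation, with a dense comparison.

**2. Why does that concern not apply here?**

Each cell sits alone behind walls, so no neighbor can restrain it.

**3. What should she report?**

She should divide the NCAM crossing fraction by the control fraction for each repeat and report reduced individual migration.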